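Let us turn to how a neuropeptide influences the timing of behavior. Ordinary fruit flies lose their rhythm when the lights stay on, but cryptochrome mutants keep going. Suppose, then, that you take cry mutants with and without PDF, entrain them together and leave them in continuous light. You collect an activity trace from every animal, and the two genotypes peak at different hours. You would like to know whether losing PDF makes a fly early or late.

A fly chronobiologist would notice at once that both CRY and PDF are missing, and that nobody has mentioned brightness. Light still enters through the visual system, and in these double mutants its intensity changes the hour of the peak. They can look about a quarter of a day late under dim lamps and just as early under bright ones. The controls hardly budge. We do not yet know the mechanism.

So you compare the genotypes near 30, 300 and 1,000 lux, measured where the animals sit, with everything else held equal. Fit a cosine to each fly's second day, because the mutant rhythm dies away within about five cycles. At each level, take mutant minus control using circular means, add twelve, reduce modulo twenty-four and subtract twelve. Positive means later. Bootstrap the flies to ask whether that number varies with intensity, and then repeat the series. Report rhythmicity and period too, since these mutants run fast.

You may speak of a general advance or delay only when every intensity gives the same sign.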